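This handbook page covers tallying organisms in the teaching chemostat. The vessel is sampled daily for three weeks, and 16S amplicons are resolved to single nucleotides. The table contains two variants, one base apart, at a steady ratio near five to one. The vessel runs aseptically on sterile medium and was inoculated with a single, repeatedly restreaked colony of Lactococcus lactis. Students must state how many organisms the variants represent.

The usual practice is to merge variants with a constant ratio, which can fail in mixed communities because separate species may track each other. Such samples need classification and genome searches.

1. Note the inoculum. This vessel received one purified clone, so there is no second organism to keep pace with it.
2. Merge the variants as usual, because differing 16S copies within that clone explain the steady ratio. A genome search would not change the count.
3. Sum their reads and report one organism, since both sequences come from the same cells.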